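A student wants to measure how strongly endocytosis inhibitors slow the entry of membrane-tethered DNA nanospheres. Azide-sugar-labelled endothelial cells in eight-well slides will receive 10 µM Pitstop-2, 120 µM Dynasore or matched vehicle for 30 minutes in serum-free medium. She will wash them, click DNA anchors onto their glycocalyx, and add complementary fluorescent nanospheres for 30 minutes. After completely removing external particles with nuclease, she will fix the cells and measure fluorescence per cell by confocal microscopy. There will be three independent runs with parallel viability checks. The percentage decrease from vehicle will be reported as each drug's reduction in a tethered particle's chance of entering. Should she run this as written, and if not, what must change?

The nuclease step removes external particles completely, so I can treat the remaining fluorescence as internal. Serum-free medium keeps protein from soaking up the drugs, the viability checks cover gross toxicity, and three runs are reasonable if the run is the unit of analysis. Neither inhibitor is very specific, but she is reporting drug effects without assigning a pathway, so that doesn't hurt her.

The wash bothers me more. Both inhibitors are reversible, and the click reaction plus thirty minutes of uptake gives the cells time to recover. As written, she could be measuring mostly recovered cells and understating the inhibition.

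Even with that fixed, could a tidy percentage mislead her? Internal fluorescence is roughly the number of particles tethered multiplied by the fraction that enter. Comparing it directly with vehicle assumes that every group tethers the same number. The sugar labelling precedes treatment and the click chemistry needs no cellular help, which favours equal loading. But the anchors go on after half an hour of disturbed membrane traffic. Blocked retrieval could leave extra labelled glycoprotein at the surface, while impaired recycling or cell retraction could leave less. If a drug halved entry but raised tethering by half, she would report 25% inhibition instead of 50%. I can't say that happens, but the nuclease destroys her only evidence of it.

Sister wells without nuclease would supply the denominator. Washed free of unbound particles and imaged through the whole cell, they give surface plus internal signal at the same endpoint.

She should make two changes. Keep each drug or vehicle present through anchoring and nanosphere incubation. Add matched wells without nuclease for every condition, and compare internal fluorescence divided by total cell-associated fluorescence between drug and vehicle. I am fairly confident washout would weaken inhibition. Unequal tethering is only a risk, but her per-particle claim requires measuring it.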